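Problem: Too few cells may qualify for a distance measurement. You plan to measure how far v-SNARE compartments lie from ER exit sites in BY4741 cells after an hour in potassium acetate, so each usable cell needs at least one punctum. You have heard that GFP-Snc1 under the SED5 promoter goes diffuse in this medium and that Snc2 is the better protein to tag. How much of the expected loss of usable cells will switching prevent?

Solution: Switching removes the near-total dropout caused by the reporter. Under these conditions GFP-Snc1 would leave almost no cells to measure, whereas GFP-Snc2 keeps a few large, bright puncta from which distances can be taken.

Some cells will still be unusable. Roughly one starved cell in ten has no focus of the trans-Golgi marker Drs2, and the typical count of about two per cell falls with time. The switch also tells you nothing about the position of native Snc1. Nobody knows why the fusions differ, and a diffuse fusion does not establish that the untagged protein has left.

Integrate a single N-terminal GFP at SNC2 under the SED5 promoter. In a companion strain that also carries Drs2-3xmCherry, count the starved cells with foci in each channel, then confirm that the labels overlap. GFP-Tlg2 with the dim mCherry-Snc2 is a workable second choice. Take all distances at the same time after transfer, and state what fraction of cells qualified.

Make the switch, and report the result as the distance from Snc2 compartments to exit sites.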